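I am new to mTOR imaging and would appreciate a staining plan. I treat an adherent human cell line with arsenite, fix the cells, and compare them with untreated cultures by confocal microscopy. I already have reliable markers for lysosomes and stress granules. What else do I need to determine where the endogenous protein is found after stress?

Above all, you need a separate mTOR antibody for each location. Use Cell Signaling 7C10 for the lysosomal population and Santa Cruz sc-1549-R, or another demonstrated granule stain, for the granule population. Adding both markers to a single mTOR stain falls short because that antibody may overlook one population entirely.

Grow and treat coverslips in parallel, keeping these two rabbit antibodies apart. In both control and stressed cultures, match 7C10 with LAMP1 and the other antibody with TIAR or G3BP1. Start with paraformaldehyde fixation and Triton.

Express each signal as enrichment in the marked compartment over nearby cytoplasm. This tells you whether each pool changes, though it cannot tell you which is larger. Add a pair of Raptor coverslips before saying anything about mTORC1, since Raptor can leave lysosomes that still stain for mTOR.

These antibody preferences have only qualitative support, so confirm in your line that both signals fade on mTOR knockdown. Passing that test shows specificity, but you will still need both antibodies for coverage.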